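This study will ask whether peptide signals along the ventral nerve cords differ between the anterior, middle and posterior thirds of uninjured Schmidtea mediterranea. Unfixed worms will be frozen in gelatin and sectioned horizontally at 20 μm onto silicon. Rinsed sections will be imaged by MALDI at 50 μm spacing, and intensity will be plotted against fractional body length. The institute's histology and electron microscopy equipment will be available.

Sections will be dried supercritically, because rinsed, unfixed planarian tissue cracks with both nitrogen and desiccator drying. Supercritical CO₂ minimizes the damage, although that assessment rests on appearance, without crack counts.

Each section will receive 10 s in ice-cold 150 mM ammonium acetate, followed immediately by 30 s in 100% isopropanol. It will enter the dryer submerged in 10 ml of 100% isopropanol. A slow 90 s fill with bone-dry liquid CO₂ will precede a regular 30 s fill and a 4 min purge. After 4 min above 1200 psi and 31 °C, the chamber will be bled slowly to 550 psi and fully vented, and matrix will be applied.

Whether cracks distort images at this spacing remains open, so we will overlay photographs on the ion maps and flag dips that coincide with gaps. Weak signal will not be equated with scarcity, because preparation may remove or move unknown amounts of peptide.

With the animal as the replicate, we will report a signal gradient only where it recurs across worms in intact nerve cord.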